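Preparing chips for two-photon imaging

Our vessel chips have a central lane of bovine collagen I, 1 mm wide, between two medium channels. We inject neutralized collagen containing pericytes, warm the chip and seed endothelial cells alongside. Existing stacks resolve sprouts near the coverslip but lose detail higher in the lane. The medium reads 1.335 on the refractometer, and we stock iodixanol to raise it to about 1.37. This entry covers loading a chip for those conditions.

1. Keep iodixanol out of the collagen, the cell suspension and any priming fluid. Adding it before injection looks convenient, but it inhibits the fibril assembly that sets collagen. As little as 3% can leave the lane liquid, and you need about 22% w/v.
2. Neutralize on ice at 1x salt, add cells and inject. Incubate at 37°C for 30–60 minutes so that fibrils form first. A spare drop should turn cloudy and hold when tilted.
3. Once the lane has set and the culture is ready, fill both channels with isotonic iodixanol medium. Estimate its index as 1.335 + 0.0016 × percent iodixanol, and confirm by refractometry.
4. Replace this medium two or three times over roughly an hour, because water in the gel dilutes it.
5. Perfuse with the same medium during imaging, or the iodixanol will wash out.

The effect on established fibrils is uncertain, so first compare untreated, soaked and premixed cell-free gels in tubes. Judge them by tilting, since matching itself reduces cloudiness. Confirm that soaked gels last a full session, then check cell viability and spreading.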